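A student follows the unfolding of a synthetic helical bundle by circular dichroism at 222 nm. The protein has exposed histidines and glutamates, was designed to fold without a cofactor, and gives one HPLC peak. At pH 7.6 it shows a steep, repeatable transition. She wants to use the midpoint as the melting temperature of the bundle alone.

**1. How does such a curve arise?** Heating destroys helices, weakening the signal. Anything binding the folded bundle delays this, including zinc picked up from reagents, so even a clean curve can have an inflated midpoint.

**2. What should she compare?** She should melt untreated and Chelex-treated samples in triplicate, matching pH, concentration and heating rate. Protein, buffer and any ligand each get an hour with 50 mg/mL equilibrated resin, which is then removed.

**3. Which midpoint should she report?** She should report the treated one, checking that EDTA reproduces any drop and metal add-back reverses it.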